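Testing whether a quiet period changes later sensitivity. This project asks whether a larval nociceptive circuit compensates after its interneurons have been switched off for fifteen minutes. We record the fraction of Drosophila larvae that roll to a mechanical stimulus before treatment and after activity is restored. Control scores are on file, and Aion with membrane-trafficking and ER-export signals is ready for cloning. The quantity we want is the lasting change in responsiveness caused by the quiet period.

Each rolling score arises from the circuit's own sensitivity, any disturbance from carrying the opsin, and inhibition by channels currently open. To attribute a later change to fifteen quiet minutes, the circuit must have worked normally until then. A circuit disturbed throughout development may already have compensated, and subtracting its starting score cannot undo that.

1. Build the line in a 5×UAS vector, such as pUAST-attB at attP2. This choice matters most. Trafficking signals make surface delivery efficient, so the customary 20×UAS vector can overshoot and impair nociception before illumination. If two lines are possible, compare both strengths at the same site.

2. Keep the construct simple. Omit Syn21 as a precaution against excess protein, and do not assume that mammalian Kv2.1 targeting improves larval silencing.

3. Establish the baseline before using activating light. Dark-reared, retinal-fed larvae must match parental and no-retinal controls. Good inhibition is no substitute, because disturbed circuits can still be inhibited.

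4. Adjust expression according to that result. For an abnormal baseline, exclude light leaks and express less. Express more only when the baseline is normal and silencing is inadequate.

5. Silence with 460 nm at 0.08 mW/cm² for 30 seconds. Slow closure lets open channels build up under weak light.

6. Verify suppression at fifteen minutes in a separate group, expecting reduced rolling with some remaining. The open fraction follows roughly exp(−t/τ), with τ near 15 minutes.

7. Verify in another group that an immediate reset with 595 nm at 7 mW/cm² restores rolling. Spontaneous recovery can be incomplete after an hour, so waiting is unreliable.

8. Run the experiment, comparing larvae reset after fifteen minutes with larvae reset immediately. This isolates the effect of the quiet period.

The expression defect is documented for one opsin in one circuit, and its mechanism is unknown. Repeat step 3 whenever the driver changes.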